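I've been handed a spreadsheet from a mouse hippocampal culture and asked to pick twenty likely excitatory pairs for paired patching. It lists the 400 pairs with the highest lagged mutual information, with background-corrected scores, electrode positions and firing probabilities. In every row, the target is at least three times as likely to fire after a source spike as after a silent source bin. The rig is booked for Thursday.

Can I take these scores at face value? Mutual information misleads when its upper tail includes pairs in which a spike predicts silence. Those can be plentiful even among excitatory neurons, and they are mostly unconnected, so such a tail has to be split by correlation sign.

Here the firing probabilities already settle it. Every target fires more often after its source fires than after its source stays quiet, which is exactly what positive lagged correlation means for binary trains. A sign filter would return the same 400 rows. Nor are there negative entries that might be real synapses measured at the wrong lag.

So I'll use the ranking as it stands. I'll sort by corrected score, work downward using the electrode positions to find cells that both pipettes can reach, and stop at twenty pairs plus a few spares. I'll mark the presumed source in each so we know which cell to stimulate. They go on Thursday's sheet as candidates, and patching will tell us which are connected.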